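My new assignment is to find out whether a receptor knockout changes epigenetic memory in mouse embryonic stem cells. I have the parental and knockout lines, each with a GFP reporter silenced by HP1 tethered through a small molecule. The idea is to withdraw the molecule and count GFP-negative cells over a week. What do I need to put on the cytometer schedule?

I need a session before withdrawal. In fission yeast, git3Δ and low glucose strengthen silencing at a native boundary yet weaken it at the TetR-Clr4-SET/tetO-gfp+ reporter before release. The effect is known at that reporter, so I must check mine.

I'll compare both lines' GFP distributions using identical settings and one size gate. Poorly silenced cells can end up bright despite intact inheritance, and dividing by the initial negative fraction won't equalize their chromatin. If the knockout reproducibly starts brighter, I'll report that defect and leave its inheritance unresolved in this assay.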